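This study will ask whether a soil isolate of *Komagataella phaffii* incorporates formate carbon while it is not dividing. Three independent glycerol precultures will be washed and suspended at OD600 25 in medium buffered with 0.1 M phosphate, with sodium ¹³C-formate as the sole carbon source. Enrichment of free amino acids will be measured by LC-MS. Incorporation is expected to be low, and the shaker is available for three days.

**Primary endpoint.** Enrichment will be assessed at 24 hours. In dense, non-growing *K. phaffii* suspensions of this type, formate label in free metabolites climbs and then declines. With repeated feeds ending about 20 hours before a 72-hour harvest, that harvest contains less label than one taken after a day. Using the whole shaker booking would therefore understate assimilation. The time of the maximum is unknown, so the endpoint will not be described as peak labelling.

**Procedure.**

1. Each preculture will be split between labelled and unlabelled sodium formate, both at 30 mM.
2. Residual formate will be assayed at 7, 17 and 22 hours and brought back to 30 mM. This is a usable schedule, although it has not been tested against alternatives.
3. All cultures will be quenched and extracted at 24 hours.
4. Mass distributions will be corrected for natural isotope abundance. Mean enrichment will be calculated as Σ(i × mᵢ)/n, where mᵢ is the fraction of molecules with i labelled carbons and n is the number of carbons.
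5. Serine, glycine and aspartate will each be compared with their unlabelled controls. Methionine will be reported separately, because it retains label while other pools lose theirs and can mask a decline.

**Rule for changing the endpoint.** Any proposal to harvest later under altered conditions will require a duplicate pilot with unlabelled controls. Samples will be taken at 24 hours and at the proposed time, each 2 hours after a feed, and judged on the same three amino acids.

If both samples resemble the controls, the pilot will be treated as inconclusive and repeated with earlier sampling. If clear enrichment persists or increases, the later time will be adopted together with the pilot's feeds, including the last. If enrichment drops by more than replicate scatter and measurement error, the endpoint will remain 24 hours.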